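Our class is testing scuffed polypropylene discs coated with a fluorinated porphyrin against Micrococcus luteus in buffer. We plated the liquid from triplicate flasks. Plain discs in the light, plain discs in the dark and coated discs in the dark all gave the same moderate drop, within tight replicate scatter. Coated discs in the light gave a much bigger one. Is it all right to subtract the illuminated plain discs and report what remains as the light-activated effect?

Subtracting the plain support is standard, and it fails when coating changes the background loss. Fluorinated coatings can nearly stop cells being lost to rough plastic, in which case the subtraction understates killing. However, your coated discs lose just as many cells in darkness as the plain ones, so the background does carry over.

Go ahead. Work out log10(initial/final) for each flask and subtract the illuminated plain mean from the illuminated coated mean. Quote the replicate uncertainty, and describe the result as a light-activated reduction in suspended viable cells.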